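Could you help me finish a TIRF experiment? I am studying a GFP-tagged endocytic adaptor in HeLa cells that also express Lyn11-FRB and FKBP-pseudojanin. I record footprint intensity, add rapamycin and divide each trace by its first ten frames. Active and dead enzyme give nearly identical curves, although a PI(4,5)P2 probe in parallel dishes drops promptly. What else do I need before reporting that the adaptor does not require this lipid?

Image the adaptor with and without Lyn11-FRB first, at matched expression and without rapamycin. The anchor itself may displace protein, leaving little to release. Your dead-enzyme cells carry it too, and dividing by the opening frames erases the loss. Take confocal sections and compare unnormalized 100 × M/(M + C), using mean membrane (M) and cytosolic (C) intensities. Nobody knows how common this interference is. Then retest without the anchor, expressing constitutively active or inactive 5-phosphatase IV for about 14 hours. Loss with only the active enzyme supports lipid dependence, though possibly indirect.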